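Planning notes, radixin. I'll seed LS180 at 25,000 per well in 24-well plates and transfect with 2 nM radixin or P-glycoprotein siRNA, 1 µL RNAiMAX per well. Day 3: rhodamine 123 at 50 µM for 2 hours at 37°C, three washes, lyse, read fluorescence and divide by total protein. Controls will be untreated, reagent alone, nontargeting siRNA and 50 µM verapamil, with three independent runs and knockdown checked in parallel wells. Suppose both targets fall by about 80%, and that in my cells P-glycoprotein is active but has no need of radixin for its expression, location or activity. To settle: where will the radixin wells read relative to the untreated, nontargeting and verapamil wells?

P-glycoprotein pumps rhodamine 123 out, so less pump activity means more dye retained and higher fluorescence per milligram of protein. Untreated cells set the low baseline. Reagent alone and nontargeting siRNA should sit close to it, since transfection at 2 nM is usually mild, and dividing by protein corrects for modest differences in cell number.

Verapamil at 50 µM should block much of the efflux and give a clearly higher reading. P-glycoprotein siRNA should also raise it, probably by less, because some pump remains after an 80% knockdown. That rise will show that the assay can detect a loss of transport caused by siRNA within three days.

Could losing radixin raise the signal by another route? It helps anchor other transporters, such as MRP2, in some cells, but rhodamine 123 efflux here should be mainly through P-glycoprotein. I have no reason to expect a large change in uptake or mitochondrial retention either. With the amount, location and activity of the pump unchanged, the dye should leave at its usual rate, however good the radixin knockdown is.

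Nontargeting siRNA is the formal comparison across the three runs. The radixin wells should read the same as the nontargeting and untreated wells, within experimental scatter, and clearly below the verapamil wells. The expected order is untreated ≈ reagent alone ≈ nontargeting ≈ radixin siRNA < P-glycoprotein siRNA ≤ verapamil.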